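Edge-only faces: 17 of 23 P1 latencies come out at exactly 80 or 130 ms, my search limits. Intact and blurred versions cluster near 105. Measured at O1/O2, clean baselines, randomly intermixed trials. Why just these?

Most likely the edge-only faces have no positive peak at O1/O2 in that window. Fine detail evokes an early occipital negativity (C1 or N80), which with small, central faces can turn the P1 window negative at O1 and O2 as well as Oz, whereas your intact and blurred faces keep the low spatial frequencies that drive a strong P1. If the window contains a trough or a slope, a search for the maximum returns one of its ends, so those 17 values aren't latencies.

The reversal doesn't occur in every setup, so plot each condition separately from 0 to 250 ms at Oz, O1/O2 and PO7/PO8, for the group and each person, with scalp maps every 20 ms. That should separate three possibilities:

- A negativity at Oz and O1/O2 means overlap. Both limits can then be the two sides of the same trough. Measure all three conditions at PO7/PO8, provided each has a positive peak there, and measure the negativity separately.
- A positive peak beyond 130 ms means a delayed P1, which would explain the 130s but not the 80s.
- A nearly flat trace, even at PO7/PO8, means a weak response, probably because edge images have much less contrast energy. Compare RMS contrast and mean luminance across the sets, and match them next time.

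When you rerun it, use one window that covers every condition's peak, since the edge-only P1 could be earlier or later than the others. Start with 60 to 140 ms and extend it if needed, checking that each pick precedes the N170 at P7/P8. Require a true local peak, higher than its neighbours for about 10 ms on each side, and return a missing value otherwise. Have the script flag boundary hits too. If the peak is clear in the grand average but noisy in individuals, use jackknifed latencies with the corrected test statistic.

If there is still no P1 at the lateral sites, report how many people lacked one and restrict the latency comparison to intact and blurred faces. You can compare all three using mean amplitude in fixed windows, labelling any new sites or windows as post hoc. Don't analyse only the six remaining people, since they are a selected subset and their peaks may be noise.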